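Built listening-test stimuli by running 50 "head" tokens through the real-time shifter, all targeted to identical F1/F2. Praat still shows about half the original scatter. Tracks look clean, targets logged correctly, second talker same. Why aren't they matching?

Most likely the shifter and Praat disagree about where the formants were. The shifter moves each formant by the target minus its own estimate, so any error in that estimate survives in the output. If a true F1 of 600 Hz is read as 580 and the target is 550, you get 570, while the log says 550. Praat then adds its own error. Both trackers can be pulled toward nearby harmonics while producing smooth tracks, and errors of 10 to 30 Hz could easily be half the scatter of one repeated word.

To check, take Praat's input measurement minus the shifter's logged estimate for each token, over the same window, and plot it against the output's miss from target. A slope near one points to tracker disagreement. Then synthesize vowels with identical formants and your tokens' range of F0, and measure those in Praat. That scatter is roughly your measurement floor, and if it matches what you're seeing, the stimuli may already be fine.

The other candidate is an incomplete shift, from a gain below one, a shift limit, or original signal mixed into the output. Run synthetic vowels with known, varied formants and a fixed low F0 through the shifter. If they only get partway to the target, check those settings.

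Since these are listening stimuli, I'd drop the real-time shifter and make them offline. Tune the LPC settings for each talker, inverse filter each token, and refilter with the target formants, which Praat can do. Remeasure and correct once or twice, stopping at the measurement floor, and put any comparison stimuli through the same processing. If the formants must be exactly identical, use Klatt synthesis with each token's pitch and amplitude contours, at some cost in naturalness.

Even with matched midpoints, the tokens will differ in trajectory, F3, pitch and duration, so equalize whichever of those listeners shouldn't use and run a quick ABX test.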